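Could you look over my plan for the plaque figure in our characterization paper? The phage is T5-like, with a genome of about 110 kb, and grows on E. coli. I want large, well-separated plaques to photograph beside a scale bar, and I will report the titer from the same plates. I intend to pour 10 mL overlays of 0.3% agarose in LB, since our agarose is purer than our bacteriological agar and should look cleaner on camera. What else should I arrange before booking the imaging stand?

The detail that matters is the agarose. At 0.2-0.3%, it gives a phage like yours plaques half as wide as agar does, or smaller, and counts about a third lower. Both your figure and your titer would suffer. If the likeliest explanation is right, agarose holds the phage back by setting into a stronger gel at the same percentage.

Switch to agar, but do not reach for the standard 0.5-0.75% top agar. Concentrated gels slow phage diffusion through the lawn. Compared with 0.3% agar, that recipe would leave you with plaques a quarter to a third as wide and a titer two- to fourfold lower.

Here is how I would plate.

1. Pour bases of 1.5% agar.
2. Prepare two overlays in LB, one with 3 g of agar per liter (0.3%) and one with 2 g per liter (0.2%). Melt them and hold them at 47 °C.
3. Make a tenfold dilution series of the phage. Include dilutions that will give sparse plates, since wide plaques need room.
4. For each plate, mix 100 μL of dilution and 200 μL of host suspension into 10 mL of overlay, and pour.
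5. Let the 0.3% plates set for 30 minutes at 20 °C. Leave the 0.2% plates longer, and do not move them until they have gelled.
6. Incubate overnight at 37 °C.
7. Count the 0.3% plates. Divide the count by 0.1 mL and multiply by the dilution factor to obtain plaque-forming units per mL.

The 0.2% overlay roughly doubles plaque width again while barely changing the count, which suits a photograph. State the gelling agent and its percentage in the legend, and keep both the same for any plaques you compare.

Take your pictures on 0.2% agar, and report the titer from 0.3% agar.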